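Read hastily, a failed reverse pull-down says that two proteins aren't partners. I learned today that real subunits of a membrane complex often come down together only when one particular member is captured, perhaps because tags are hidden or subunits fall off. Insisting on both directions throws out true members.

The wider point seems to be that a test modelled on well-behaved positives fails selectively, leaving a tidier picture than the truth. Now to my own job.

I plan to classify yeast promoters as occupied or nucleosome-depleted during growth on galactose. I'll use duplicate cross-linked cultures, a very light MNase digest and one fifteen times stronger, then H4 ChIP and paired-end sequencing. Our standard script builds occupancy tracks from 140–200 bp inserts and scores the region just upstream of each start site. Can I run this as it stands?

Not yet. The length cutoff is my reverse pull-down, and fragile nucleosomes are the true members that fail it. In their case the reason is known: MNase cuts within them even at the light dose. I'd get a neat set of empty promoters, many of them wrongly classified.

For the proteins, accepting either direction helps. My equivalent would be accepting any length, but short fragments may be only a few percent of the light library and would be swamped.

So I'll profile fragments under 140 bp separately, dividing by that class's total in each digest. I'll seek light-digest peaks within 200 bp upstream of start sites, keeping those clear of ordinary nucleosomes or at least fourfold enriched over the normalized mononucleosomal signal. Where they fade sharply in the stronger digest, I'll record a fragile nucleosome.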